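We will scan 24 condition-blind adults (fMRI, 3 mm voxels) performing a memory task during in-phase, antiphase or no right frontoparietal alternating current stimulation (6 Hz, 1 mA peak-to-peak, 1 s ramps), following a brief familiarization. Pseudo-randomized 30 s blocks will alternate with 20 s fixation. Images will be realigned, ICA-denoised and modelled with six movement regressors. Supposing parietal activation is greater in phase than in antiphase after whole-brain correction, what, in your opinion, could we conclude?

Let's imagine we got this wrong despite clean movement traces and a corrected parietal cluster, and work backwards. Could stimulation have made people move? Realignment and regressors leave some artefact behind, but to create our contrast, movement would have to differ consistently between in-phase and antiphase blocks. Both use the same frequency, current and ramps in the same blinded people, so any startle should largely cancel. The residue would also have to survive ICA and resemble focal parietal activation, whereas motion tends to affect brain edges and ventricles. That is unlikely. Tingling or phosphenes could similarly shift attention, but they should be mild at 0.5 mA peak and would need to differ between the two active conditions.

The step our controls can't see comes earlier, when we translate the phase of the applied currents into a claim about brain rhythms. If the two sites share a return electrode, their currents add there in phase, whereas in antiphase they cancel there and current passes between the frontal and parietal sites. We would then be changing the field's distribution as well as its timing. That difference could be substantial with a shared return, though small with separate local returns. It wouldn't make the activation false, but it would affect our explanation, so we should model both fields for our montage.

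So we could reasonably conclude that the phase relationship of the applied stimulation changes parietal BOLD activity during this task, with movement an unlikely explanation. The no-stimulation blocks will help us tell whether in-phase stimulation raises activity, antiphase lowers it, or both. Altered frontoparietal theta synchrony would be a plausible interpretation, though BOLD doesn't measure it directly, and any claim of better memory would need support from accuracy or reaction times.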